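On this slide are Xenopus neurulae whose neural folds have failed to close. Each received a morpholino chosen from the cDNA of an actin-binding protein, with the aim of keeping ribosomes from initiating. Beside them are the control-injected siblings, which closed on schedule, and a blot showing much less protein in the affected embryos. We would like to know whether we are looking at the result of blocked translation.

Run RT-PCR across the target at this same dose, choosing flanking exons from the genomic map. That blot cannot distinguish untranslated RNA from mis-spliced RNA. A target split between exons can trap the intron between them, even when just twelve or so contiguous bases pair. How often is unknown, because the evidence is scant. A target inside an internal exon can cause skipping, even if it includes the AUG. So look for longer and shorter bands than the siblings give, exclude DNA with DNase and no-reverse-transcriptase controls, and sequence what you find.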